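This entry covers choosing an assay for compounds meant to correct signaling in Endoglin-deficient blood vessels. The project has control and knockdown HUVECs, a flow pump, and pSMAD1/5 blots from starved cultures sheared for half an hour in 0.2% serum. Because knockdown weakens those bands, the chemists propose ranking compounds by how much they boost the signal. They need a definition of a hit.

Establish which way the defect points before ranking anything.

1. Move the assay to complete medium with 20% serum, and drop starvation. This supplies about 100–3,000 pg/mL BMP9, above ALK1's half-maximal point near 50 pg/mL. The present medium supplies a hundredth as much, and the early deficit it reveals becomes undetectable in rich medium.
2. Harvest static, 1 and 30 dyn/cm² cultures at both 30 minutes and 24 hours, ramping into prolonged high shear. After a day in 20% serum, knockdown elevates pSMAD1/5 at either shear, so a booster could worsen the defect.
3. Verify adaptation, since vessels experience sustained flow. High-shear controls should be aligned, with more KLF2 and less pSMAD1/5 than low-shear controls.
4. Include long runs with medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc. Trapping BMP9/10 should eliminate the excess, showing that it depends on ligand.
5. Define a hit as a compound that returns adapted knockdown cells toward matched control levels. Confirm with ID3 and EDN1 transcripts so that selection does not rest on one band.
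6. Validate hits in vessels, because the evidence for this reversal comes only from cultured HUVECs.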